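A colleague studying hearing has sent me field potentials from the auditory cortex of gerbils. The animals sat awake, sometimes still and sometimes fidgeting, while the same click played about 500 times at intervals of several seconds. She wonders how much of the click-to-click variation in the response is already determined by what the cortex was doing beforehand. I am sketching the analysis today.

These gerbils were awake, and the usual synchronization measure, 1–5 Hz over 1–50 Hz power, was designed around anesthesia. It may make her responses look less predictable than they are. For each session I'll cross-validate numerator bands, with several starting frequencies and endpoints spanning 5–40 Hz or more, always including onset voltage level as a second predictor. Broad bands help in mouse barrel cortex, but I can't assume that carries over. I'll therefore keep 30% of clicks aside and see whether my chosen band beats the conventional one there by over two resampling standard errors.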